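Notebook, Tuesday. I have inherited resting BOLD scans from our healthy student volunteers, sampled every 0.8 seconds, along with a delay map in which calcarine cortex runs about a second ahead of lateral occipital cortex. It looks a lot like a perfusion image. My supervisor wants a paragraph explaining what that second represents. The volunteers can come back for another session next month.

Above all, I need to drive these regions simultaneously and see whether the delay survives. I'll use a wide-field reversing checkerboard, 6 seconds on and 24 off. Calling the delay travel time is tempting, but arterial arrival differs by only about half a second and visual neural latency by under a tenth. Local hemodynamic responses differ by seconds.

I'll filter the resting data to 0.01–0.1 Hz, upsample to 0.2 seconds, and find the τ within ±6 seconds maximizing corr[voxel(t+τ), gray matter mean(t)]. I'll keep peaks above 0.3, checking that cutoff against an autocorrelation-adjusted null. For checkerboard runs, my reference becomes the activated region's mean. Then I'll center both maps, correlate shared voxels, and test the Fisher-transformed correlations across volunteers.

Published findings are mixed, so I need this check. Agreement would let me write "most likely reflecting regional differences in hemodynamic response timing," although arrival probably covaries. I won't expect global regression to remove the delays, since individual network signals carry them too.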